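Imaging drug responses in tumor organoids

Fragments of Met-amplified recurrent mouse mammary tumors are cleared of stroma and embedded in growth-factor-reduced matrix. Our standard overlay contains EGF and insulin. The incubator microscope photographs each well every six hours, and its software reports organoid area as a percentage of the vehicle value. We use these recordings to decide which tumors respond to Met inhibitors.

The usual analysis divides treated area by vehicle area, which can give nearly 100% when neither well grows. Removing stroma removes a source of hepatocyte growth factor (HGF), and amplified cells may need it even with EGF, insulin or serum available.

1. Add HGF at embedding, starting at 250 ng/mL, so dependent cells can expand. Reserve some unsupplemented domes for comparison.

2. Check Met copy number against the source tumor, since other cells could take over.

3. Image vehicle, HGF, 500 nM crizotinib and HGF plus crizotinib for three days. Include non-amplified organoids to help reveal nonspecific effects.

4. Compare growth from baseline at equal HGF levels. A flat vehicle trace cannot establish resistance.

5. Dissociate sister wells at the start and end, and calculate log2(final count/starting count), because HGF can also change organoid shape.

6. Verify that phospho-Met climbs with ligand and drops with drug, linking the response to Met.

The dose is unoptimized, and the limited evidence conflicts between labs. Use your unsupplemented domes to test whether each model needs HGF.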